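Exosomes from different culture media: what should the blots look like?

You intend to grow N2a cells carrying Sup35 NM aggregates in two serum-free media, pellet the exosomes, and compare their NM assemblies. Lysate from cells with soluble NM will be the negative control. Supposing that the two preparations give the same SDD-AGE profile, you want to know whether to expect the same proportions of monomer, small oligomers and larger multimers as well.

Those proportions need not agree. After cross-linking and SDS-PAGE, one of two preparations with matching SDD-AGE profiles can be mostly monomer and short ladders while the other is rich in larger multimers.

To find out, take 10 µL of each, matched for NM and free of detergent. Add 5 µL of glutaraldehyde to reach 0.005%, leave for 15 minutes at 37°C, and quench with 1 µL of 1 M Tris-HCl, pH 8. Separate by SDS-PAGE and blot.

If you see a diffuse smear, compare it with exosomes from the soluble-NM cells, cross-linked alongside. Expect these to smear too. Your lysate control will show no multimers and so will miss this background.

If one lane has shorter ladders, extra protein may have consumed the glutaraldehyde. Level total protein with NM-free vesicles, and run doses below, at and above 0.005%. To address packing, also sonicate aliquots before cross-linking, which leaves distinct NM bands intact.

Put the difference down to cross-linking efficiency if leveling removes it. If it survives both tests, treat it as evidence of different assembly states.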